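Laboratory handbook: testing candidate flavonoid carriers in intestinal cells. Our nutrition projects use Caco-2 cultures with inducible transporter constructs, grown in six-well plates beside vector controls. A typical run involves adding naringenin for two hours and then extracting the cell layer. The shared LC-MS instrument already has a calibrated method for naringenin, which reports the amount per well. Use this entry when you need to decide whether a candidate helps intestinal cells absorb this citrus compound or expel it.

Base the decision on naringenin plus its conjugates, measured in both cells and medium. Intestinal cells attach glucuronic acid and sulfate to flavonoids, and the existing method misses those products. Free compound can rise while the cellular total falls, so an exporter could be mistaken for an importer.

1. Compare fed and unfed controls by full-scan LC-MS to identify products and background. Glucuronidation adds 176.032 Da and sulfation adds 79.957 Da. Look for several isomers. If conversion is negligible, naringenin in both fractions is enough.
2. Match cell density and inducer treatment across wells, because either could alter metabolism independently of the carrier.
3. Collect the medium, rinse the cells quickly with cold buffer, and freeze both fractions at once. Delay allows transport and conjugation to continue.
4. Extract the cells in acidified methanol, then quantify every form in each fraction. Use conjugate standards, because conjugates ionise differently from the parent. Alternatively, measure before and after β-glucuronidase and sulfatase treatment, confirming complete hydrolysis.
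5. Add up all forms as moles per well in cells (C) and medium (M), and calculate C/(C + M). This is the decisive step, because a molecule now counts equally whether or not it has been modified.
6. Divide C + M by the dose. Investigate poor or unequal recovery, since missing material can pass for transport.
7. Compare with vector controls. A smaller cellular share with more in the medium supports net export, and the reverse supports import. An unchanged share with a shifted free-to-conjugate ratio points to metabolism or compartmentation.

These measurements cannot identify which form the carrier moves, which requires a cell-free assay. Evidence for an outright reversal is narrow and comes from plant cells, so check your own system by comparing the naringenin-only answer with the answer from the totals.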